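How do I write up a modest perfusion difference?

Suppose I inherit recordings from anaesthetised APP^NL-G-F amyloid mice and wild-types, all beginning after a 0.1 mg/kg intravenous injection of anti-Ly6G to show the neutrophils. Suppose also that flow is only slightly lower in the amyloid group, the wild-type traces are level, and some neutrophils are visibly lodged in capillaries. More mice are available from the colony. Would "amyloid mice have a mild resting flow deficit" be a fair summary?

Call it "the flow deficit after anti-Ly6G", and add that it may underestimate the untreated deficit. Even this small dose lifts cerebral blood flow in anaesthetised mice of your strain, without a detectable lift in wild-types. The lower group moves towards the higher one, so "mild" could partly describe what the injection did.

Neither of your other observations helps. Level wild-type traces are just what you would see if only the model responded. Lodged neutrophils show what is stuck now, and cannot tell you how many were stuck beforehand.

Labs get differing results on this, so use your spare model mice to check. Measure baseline flow, give one set the same antibody dose and another an equal volume of vehicle, and record for as long as the inherited sessions lasted. If the antibody set gains more flow, labelling affects the measurement.

For the untreated deficit, the first thing to try is recording both genotypes before any antibody goes in. Keep the qualified wording for the old files, and base any claim about resting flow on the new recordings.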